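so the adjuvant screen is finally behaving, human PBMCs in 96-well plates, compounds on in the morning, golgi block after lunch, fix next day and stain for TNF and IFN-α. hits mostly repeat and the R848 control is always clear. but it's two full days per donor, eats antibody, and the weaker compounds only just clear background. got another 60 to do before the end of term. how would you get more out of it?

I'd drop the Golgi block and screen supernatants, keeping flow for the hits. Secreted cytokine accumulates overnight, which should help weak compounds, whereas your block cuts off secondary signalling and may come too early for slow starters or too late for a brief IFN-α burst.

Plate 200,000 PBMCs in 200 µL, with three concentrations in duplicate, for 18 to 24 hours. Sixty compounds fit on about five plates per donor, each with matched DMSO and R848 controls. Freeze the supernatants, then batch three donors for TNF and pan-subtype IFN-α ELISAs. HTRF or AlphaLISA is quicker if you have the reader.

Run resazurin on the leftover cells so toxicity doesn't pass for inactivity. First compare a few known strong, weak and negative compounds on one plate. If weak hits are still marginal, add CXCL10, a sensitive indicator of interferon activity. When you stain the hits, try blocking at two hours alongside your usual time, since anything already secreted is lost to staining.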